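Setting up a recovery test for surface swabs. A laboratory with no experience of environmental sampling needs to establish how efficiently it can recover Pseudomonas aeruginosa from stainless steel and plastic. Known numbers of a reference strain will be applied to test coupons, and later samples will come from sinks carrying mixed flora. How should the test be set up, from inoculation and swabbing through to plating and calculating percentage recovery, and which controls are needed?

Compare swab counts with the inoculum, using five sterile 25 cm² coupons per material on three days.

- Spot 50 µL containing about 10^5 CFU and leave until just dry.
- Swab in three directions with a rotating, premoistened flocked swab.
- Vortex for one minute in 5 mL Dey-Engley neutralizer.
- Spread 100 µL of neat, tenfold and hundredfold dilutions in duplicate on tryptic soy and cetrimide agars. Incubate at 37 °C for 24 to 48 hours.

Percentage recovery is 100 × CFU/mL of undiluted eluate × 5 mL ÷ CFU applied.

Include inoculum counts, blank coupons and swabs, directly spiked swabs, and neutralizer efficacy and toxicity checks. Drying kills many cells, so also swab wet coupons and elute dried ones directly.

For sinks, use cetrimide with nalidixic acid, test spiked samples first, and confirm representative colonies.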